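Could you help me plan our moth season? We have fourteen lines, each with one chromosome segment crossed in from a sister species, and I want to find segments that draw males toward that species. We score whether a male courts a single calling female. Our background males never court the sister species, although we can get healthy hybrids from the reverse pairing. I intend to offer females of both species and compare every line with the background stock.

I would change the females before rearing anything. Your males may reject the sister species on several cues, any one of which is enough. A segment could alter the response to one cue and still give you nothing but zeros. F1 hybrid females may present a lower barrier.

Pilot F1 females alongside both pure species, using background males and a few lines. You want F1 females to be courted sometimes but clearly disfavored. Check that they call and carry the sister species' pheromone cue. If you have males with the whole donor chromosome, confirm that they reverse the ranking. These checks matter because the approach rests on limited evidence from flies.

Then divide each line's males equally between F1 and background females. Calculate the fraction courting F1 females minus the fraction courting background females, and seek positive differences using Fisher's exact test with Holm correction. Use the other lines as your reference, since carriers may court less overall than the background stock.

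Retest hits with background females given donor pheromone or solvent alone, and leave negative regions open.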